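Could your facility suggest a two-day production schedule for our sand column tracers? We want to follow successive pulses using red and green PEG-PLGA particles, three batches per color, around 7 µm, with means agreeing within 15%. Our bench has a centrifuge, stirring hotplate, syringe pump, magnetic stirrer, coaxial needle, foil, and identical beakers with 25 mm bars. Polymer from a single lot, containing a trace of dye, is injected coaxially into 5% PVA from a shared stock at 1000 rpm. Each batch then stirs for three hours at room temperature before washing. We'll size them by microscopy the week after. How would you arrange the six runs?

Six runs at three hours each need eighteen hours of stirring. With a magnetic stirrer and a stirring hotplate on the bench, the tempting schedule puts red on one and green on the other, with the heat off. But is 1000 rpm on one the same process as 1000 rpm on the other?

Droplet size depends on the flow around the needle and bar. Two drives can differ in true speed and in how well they hold a bar in viscous 5% PVA. Their tops may also warm differently over three hours, changing viscosity and solvent loss. The plates might agree well, but an offset beyond 15% is a real risk, and you would only discover it a week later. In a sand column, that offset could make one color strain out more than the other.

Could you split each color across both plates? That would balance the color averages, but could still leave individual batches too far apart. Injecting on one plate and finishing on the other is better, although droplets may still break or merge while soft, and overlapping runs would leave batches with different stirring histories.

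The other sources of variation look small. The polymer lot and PVA stock are shared, the beakers and bars are identical, and a trace of dye is unlikely to alter droplet formation much. Room conditions may drift, but alternating colors spreads that across both.

Is the second plate needed at all? Three runs take nine hours of stirring, and each batch can be washed while the next stirs. Allowing about twenty minutes for each setup and injection, the work fits into two days of roughly eleven hours.

I would make all six on the magnetic stirrer, keeping the needle position and pump rate fixed. Start at 8:00, 11:20 and 14:40, running red, green, red on the first day and green, red, green on the second. The last batch comes off at about 18:00 each evening, ready for its wash.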